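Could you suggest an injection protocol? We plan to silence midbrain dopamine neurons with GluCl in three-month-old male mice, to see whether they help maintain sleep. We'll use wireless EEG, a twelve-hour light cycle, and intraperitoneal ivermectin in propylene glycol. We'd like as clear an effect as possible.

You'll be inferring what a few cells do from a drug given to the whole animal. Anything else it does to your readout will be counted as theirs. Gadolinium can cause such trouble in patch clamping, understating a neuron's sodium leak in low calcium and magnesium, probably by blocking an opposing current too.

In your case, pushing for a clear effect could manufacture one. At 10 mg/kg, ivermectin itself can increase wakefulness and reduce NREM and REM sleep, seemingly confirming your idea.

Start at 5 mg/kg. Limited evidence suggests that this silences without disturbing control sleep, whereas 2.5 mg/kg changes no sleep state even with both subunits. Check that it spares sleep in β-only mice, which lack functional channels, and silences your cells in two-subunit mice. Then give both groups vehicle followed by ivermectin at matched times, record for four days, and compare their responses.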